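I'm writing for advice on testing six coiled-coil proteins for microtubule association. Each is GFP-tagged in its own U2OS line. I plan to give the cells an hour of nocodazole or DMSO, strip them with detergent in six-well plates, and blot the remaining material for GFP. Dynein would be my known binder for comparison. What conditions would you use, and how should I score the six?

The standard scoring counts a weaker band as association and anything else as a negative, but dynein itself fails that test. Its level in U2OS residues climbs after nocodazole, as do those of dynactin, BICD2 and LIS1. They are probably being retained at the nuclear envelope, although other structures may hold a share. Any of your six might behave similarly.

Replace dynein with EML4, confirm that it and tubulin decrease, and use a histone for loading.

For a serviceable starting protocol, titrate around 6 µM nocodazole for your hour. Extract at 4°C for five minutes with 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, plus NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol at 0.1% each. Collect in 8 M urea and load equal cell equivalents.

Above all, use the GFP to view every line with and without drug, both before and after extraction. Score a protein positive if its band weakens and it decorates microtubules. If its band persists or strengthens, keep it in play until you have examined those pictures.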